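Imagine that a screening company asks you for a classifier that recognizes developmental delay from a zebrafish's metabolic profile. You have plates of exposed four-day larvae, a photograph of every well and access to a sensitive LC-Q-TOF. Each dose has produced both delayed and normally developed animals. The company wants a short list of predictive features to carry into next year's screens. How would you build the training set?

Most people would grind up dozens per dose to guarantee signal. But each sample then mixes both classes, so your classifier may simply learn dose. Its labels must belong to individual animals. Fortunately, one larva can provide as many quality-filtered features as ten. Score each fish, extract it alone in 500 µL of 80% isopropanol, and include delayed and normal fish at every dose. Save pooling for quality control. Experience differs among laboratories, so first test one, two and ten larvae to confirm that singles keep the coverage you need.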